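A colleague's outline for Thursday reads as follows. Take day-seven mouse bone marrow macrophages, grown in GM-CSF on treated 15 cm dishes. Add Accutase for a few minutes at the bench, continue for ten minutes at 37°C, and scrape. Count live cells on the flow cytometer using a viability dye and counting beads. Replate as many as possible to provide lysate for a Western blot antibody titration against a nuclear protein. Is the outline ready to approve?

The outline is sound. Warm, prolonged Accutase digestion is a concern when CD11b intensity is being measured on these cells, because it shifts that signal somewhat. Here the cytometer only counts live cells, and the aim is to collect plenty for replating.

For that purpose, warm digestion with scraping is the right choice. It recovers live GM-CSF macrophages from treated dishes better than cold EDTA or PBS, and a room-temperature digestion may not match its yield. Keep the incubator step, scrape, count and replate as written.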